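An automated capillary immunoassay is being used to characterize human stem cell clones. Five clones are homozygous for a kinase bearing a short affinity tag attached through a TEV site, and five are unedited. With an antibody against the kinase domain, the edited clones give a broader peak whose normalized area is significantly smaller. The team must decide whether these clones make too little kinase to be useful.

**1. Most people would first widen the integration window and recheck loading. Why is that insufficient?**

Neither step shows that the two forms are detected equally. In a capillary, as on a membrane, a small tag may alter migration and detection enough to make normal abundance look significantly low.

**2. What should the team run?**

They should lyse cells without SDS, heat or cysteine-alkylating inhibitors, then divide every lysate, edited and unedited, into TEV and mock aliquots. A starting digest is 1:50 enzyme to protein by mass, at pH 8 with 1 mM DTT, for one hour at 30°C. Once the kinase has lost its tag signal and forms one peak near the unedited position, they can denature and run all four conditions together.

**3. Which result decides the matter?**

The deciding number is mean edited area divided by mean unedited area after cleavage, normalized to loading, with a confidence interval across clones. Recovery to about one indicates a detection artifact, while a persistently low ratio suggests real loss. Evidence for this artifact comes from conventional blots of one protein, so they should verify that TEV leaves the unedited signal unchanged and confirm by immunostaining.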